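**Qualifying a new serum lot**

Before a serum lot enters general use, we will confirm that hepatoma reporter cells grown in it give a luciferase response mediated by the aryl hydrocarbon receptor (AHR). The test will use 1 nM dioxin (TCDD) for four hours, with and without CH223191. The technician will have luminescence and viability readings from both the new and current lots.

1. Identify the agonist, because CH223191 can miss a true one such as 100 nM SU5416. Results differ between labs, so that compound requires an in-house blockade check, followed by cells with and without AHR if inhibition is weak. This test uses 1 nM TCDD at four hours, for which the antagonist is appropriate.
2. Run both lots with and without 10 µM CH223191, adding vehicle and antagonist-alone wells to reveal background effects.
3. Check viability, since toxicity also lowers light.
4. Accept the lot if induction and blockade match the current one.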